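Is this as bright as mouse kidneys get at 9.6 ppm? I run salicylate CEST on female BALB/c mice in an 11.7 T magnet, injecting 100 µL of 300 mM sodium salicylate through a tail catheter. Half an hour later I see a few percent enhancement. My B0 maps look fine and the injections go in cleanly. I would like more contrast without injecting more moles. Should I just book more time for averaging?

The signal reports salicylate that is in the kidney, whatever form it had in the syringe. Injecting salicylate itself therefore sets no ceiling. Aspirin has no phenolic proton to saturate, but blood and liver esterases uncover one within minutes, and it can give a steeper rise and about threefold more renal contrast. Extra averaging only reduces noise.

Try aspirin DL-lysine, made fresh at 300 mM (about 98 mg/mL) in sterile water. Your usual 100 µL supplies around 240 mg/kg of aspirin, which is high enough to need a tolerability check.

Take a B0 map, unsaturated M0 images and baselines, then inject and alternate ±9.6 ppm for 60–70 minutes (6 µT, 3-second saturation, 10-second repetition time). From the saturated signal Mz, compute 1 − Mz(+9.6 ppm)/M0 and remove its preinjection mean. Judge the agents at 30–40 minutes, because both look feeble early on.

Weaker albumin binding might explain the gain, but that is untested. Its size is also uncertain, so run both compounds in your own mice before switching.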